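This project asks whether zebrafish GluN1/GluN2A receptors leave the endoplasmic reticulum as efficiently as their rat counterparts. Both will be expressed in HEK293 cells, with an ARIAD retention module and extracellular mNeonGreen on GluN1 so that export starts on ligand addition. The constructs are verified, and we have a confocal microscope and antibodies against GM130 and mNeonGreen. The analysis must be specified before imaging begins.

**Primary outcome.** We will compare surface delivery at 60 minutes. Mammalian GluN1/GluN2A can reach the HEK293 surface by then without detectable Golgi accumulation, so matching GM130 curves would not establish matching export.

**Pilot.** Reports vary, and zebrafish receptors may behave differently. For both species, we will measure surface staining at 0, 30, 60 and 120 minutes, and inside/outside GM130 mean intensity every 15 minutes for an hour. GluN1/GluN3A at 0 and 30 minutes will be the Golgi positive control. Colocalization will qualify as an outcome only if both species show a rise.

**Samples.** About 24 hours after 1:2 GluN1:GluN2A transfection, cells will receive 1 µM ligand or none. After an hour, they will be fixed (4% paraformaldehyde, seven minutes), stained unpermeabilized for mNeonGreen, and refixed. Unreleased and GluN1-only cells should be negative.

**Statistics.** For at least 50 cells per condition across independent transfections, background-subtracted surface signal will be divided by native green fluorescence, normalized to released rat receptor, logged, and modeled by species and ligand. Antibody uptake will test whether internalization explains any difference.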